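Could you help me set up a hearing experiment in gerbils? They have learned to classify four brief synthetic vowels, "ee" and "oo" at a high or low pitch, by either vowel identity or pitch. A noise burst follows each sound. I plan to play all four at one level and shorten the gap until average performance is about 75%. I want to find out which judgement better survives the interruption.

First make the four sounds equally detectable. If your burst hides "oo" better, a gerbil can answer "oo" whenever it hears only noise, inflating vowel scores without helping pitch. Averaging conceals this.

Run sound-present versus sound-absent sessions across several gaps, with half the trials containing only the burst. For each animal and sound, calculate d′ = z(hit rate) − z(false-alarm rate). Adjust individual levels and retest until detection matches at intermediate gaps, then use those levels for both judgements. This fix is untested, so keep checking detection during the experiment.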